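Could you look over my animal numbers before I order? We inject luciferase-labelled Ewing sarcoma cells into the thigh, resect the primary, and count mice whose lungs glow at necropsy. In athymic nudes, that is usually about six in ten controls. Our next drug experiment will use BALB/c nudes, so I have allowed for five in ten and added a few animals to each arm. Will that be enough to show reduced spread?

Change the endpoint first: score and power on lung histology. BALB/c nudes may develop metastases about as often, but with deposits too small to glow, and extra animals cannot fix that. Plan for almost no signal and roughly 50–60% histological incidence. Fix every lung and read evenly spaced H&E sections. Detecting 60% versus 20% with 80% power at two-sided 5% significance takes about 23 evaluable mice per arm. Evidence is limited and labs differ, so first compare imaging with sections in about ten untreated BALB/c nudes.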